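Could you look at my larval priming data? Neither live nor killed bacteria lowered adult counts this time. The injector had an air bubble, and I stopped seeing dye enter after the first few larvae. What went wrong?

Most likely the larvae never got their dose. An air bubble compresses and absorbs the plunger stroke, which explains both the missing dye and both treatments failing. I haven't seen the counts, but I'd record this as failed delivery.

- Refill the needle without bubbles, backfilling completely with mineral oil if your injector uses it, and check the seals.
- Fire several test shots into oil. If droplets are absent or uneven with the air gone, suspect a clog, fit a new needle and resuspend the bacteria well.
- Repeat, keeping only visibly dyed larvae and retesting the droplet every ten injections.

If you kept those first few larvae separate, their counts offer a hint at best. Next time, plate a few immediately after live injection to confirm the dose before rearing the rest.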